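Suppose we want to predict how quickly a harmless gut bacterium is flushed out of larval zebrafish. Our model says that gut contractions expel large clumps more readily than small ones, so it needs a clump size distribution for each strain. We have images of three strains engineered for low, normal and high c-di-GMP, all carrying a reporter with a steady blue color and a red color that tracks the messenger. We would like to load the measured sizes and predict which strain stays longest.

These images come from living cells that must build the reporter while they are building clumps. The more c-di-GMP they have, the more red protein they make, so an identical construct can affect our strains unequally. If it loosens the high strain's clumps, the model will predict long residence for what may really be the most easily expelled strain. Outlining in blue won't help, because the clumps themselves have changed. Good performance in a flask won't rule this out either.

So before running the model, make a version of each strain with only constitutive GFP. Put these into separate larvae at the same dose, image at the same time, and give these groups most of your fish. Every size and count entering the model comes from them, including the zeros.

Next, compare area, number and compactness with the reporter fish, beginning with the reddest strain. Attach a c-di-GMP value, background-subtracted red over background-subtracted blue, only to strains that match. For the others, say that the level in the gut could not be measured reliably.

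This disruption is known only qualitatively, from one sensor in a squid symbiont. Your comparison will tell you whether it happens in fish.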